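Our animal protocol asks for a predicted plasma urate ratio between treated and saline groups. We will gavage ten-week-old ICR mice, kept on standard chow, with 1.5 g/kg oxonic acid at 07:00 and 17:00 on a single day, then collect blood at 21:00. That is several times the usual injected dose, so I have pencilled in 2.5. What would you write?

I would write "approximately one, pending a pilot." Injected doses do not scale reliably to gavage, and your schedule seems to leave uricase partly working. Supplementing each dose with 1.5 g/kg inosine should bring urate to just 120 µM or so.

Keep that prediction specific to your conditions, because laboratories disagree. In Kunming mice, the inhibitor by itself can increase urate, alongside kidney injury, when given orally at 250 mg/kg daily for seven days. Check your own treated and saline animals at one, two, four and eight hours, which should also reveal any early peak.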